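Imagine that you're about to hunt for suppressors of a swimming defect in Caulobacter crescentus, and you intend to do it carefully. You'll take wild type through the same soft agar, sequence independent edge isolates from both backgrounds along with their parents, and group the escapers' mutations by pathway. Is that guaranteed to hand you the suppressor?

No. It gives you a better shortlist, and you establish cause by rebuilding.

Your design is worth the effort. In Listeria monocytogenes EGD-e, counting hits in rsbX-deletion escapers points to fliM, which also mutates at wild-type colony edges. The probable suppressors are distributed among SigB-pathway genes. Your selected wild type checks whether Caulobacter sets a similar trap.

But think about what each outcome tells you. If your favorite gene is untouched in a handful of controls, that's only weak evidence that it's specific to the mutant. If it's hit in both backgrounds, rank it lower, but don't cross it off. A real suppressor might help wild type too, or two mutations might be needed together.

So go back to the mutant that has never seen the selection. Make three strains: one with the pathway candidate, one with the shared mutation, and one with both. Put the shared mutation into wild type as well. Find out how long the unmodified mutant stays put, because your test plate is itself another selection. Read your plates inside that window, and give the credit to whatever restores swimming there.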